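A hasty reader of a protein's first size-separation trace might decide that little paired form is obtainable. Yet some proteins slowly shift between single and paired forms in the refrigerator, so a run three days later can show mostly pairs.

Residues of the drug metronidazole also change in the cold. They dwindle in refrigerated eggs over weeks, for unknown reasons, until a contaminated egg may test negative. Both measurements depend on how long the sample waited.

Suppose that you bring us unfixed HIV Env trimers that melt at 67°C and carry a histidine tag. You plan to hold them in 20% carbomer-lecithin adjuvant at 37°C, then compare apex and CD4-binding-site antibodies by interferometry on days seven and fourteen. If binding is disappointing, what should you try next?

Your first reading follows a long wait in a mixture, during which the starting form may keep disappearing. The trimer corresponds to the egg residue, and the warm week to refrigeration. Two blank readings could make you discard a protein that was well folded when mixed. Unlike the paired protein, it cannot be counted on to return to its earlier form.

The speed has to be known from experience. At 37°C this adjuvant can abolish detectable binding within three days, even for thermostable trimers. Apex and CD4-binding-site signals fall together, by an unknown mechanism, so prepare for complete loss instead of gradual opening.

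We recommend repeating the run at 0, 2, 6, 12, 24, 48 and 72 hours, with native gels. If decay is too fast, try saponin complexes, which leave about half the binding after a week. Alternatively, fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity, repurify by size exclusion, confirm apex binding, and retest beside unfixed protein.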